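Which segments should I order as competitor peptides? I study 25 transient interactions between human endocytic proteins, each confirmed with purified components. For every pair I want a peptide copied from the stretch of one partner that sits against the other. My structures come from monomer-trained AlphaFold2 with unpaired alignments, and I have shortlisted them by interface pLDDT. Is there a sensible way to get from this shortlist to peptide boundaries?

Redo the shortlist first, because the boundaries depend on the pose. Interface pLDDT spots excellent models, but it is hardly better than pTM at telling roughly right ones from wrong ones. Interface energy usually separates them more cleanly.

Put every model through Rosetta FastRelax with unramped backbone and side-chain coordinate constraints, then InterfaceAnalyzer with REF15. Keep cross-interface energies of about −16 or lower, even where confidence is middling, and copy contiguous, contact-rich segments from those poses. Not every lab sees this advantage, so test both score and cutoff on related solved complexes before ordering.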